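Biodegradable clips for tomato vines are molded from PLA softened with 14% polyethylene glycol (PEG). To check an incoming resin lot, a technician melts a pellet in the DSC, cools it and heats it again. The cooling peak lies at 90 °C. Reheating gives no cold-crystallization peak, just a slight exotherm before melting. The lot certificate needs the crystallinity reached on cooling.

**Do these features establish α′ after cooling?**

No. With PEG, α can crystallize below 100 °C, while minor α′ arising quietly on reheating can explain the exotherm.

**What should the technician calculate?**

Assume α for cooling and α′ for later growth. Report the largest cooling value of H/(45.7 + 0.74T − 0.0011T²), where H is joules released per gram of PLA down to T °C. This composition's assignment is inferred, so verify it by diffraction.

**How much does the choice matter?**

Dividing by 79 J/g for α′, instead of 103, inflates the answer by nearly a third.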